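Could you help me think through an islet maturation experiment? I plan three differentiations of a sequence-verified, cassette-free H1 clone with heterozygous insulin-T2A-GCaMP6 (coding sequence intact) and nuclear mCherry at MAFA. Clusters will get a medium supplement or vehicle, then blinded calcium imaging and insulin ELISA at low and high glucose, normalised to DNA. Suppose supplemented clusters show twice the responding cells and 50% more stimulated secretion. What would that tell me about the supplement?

A beta cell in these clusters spends its differentiation making insulin from one normal and one tagged allele. T2A leaves a short tail on the tagged proinsulin, which could impair folding, while GCaMP6 buffers some calcium and the MAFA edit could alter expression of a maturation factor. The cell might therefore secrete less than an unedited one. However, its vehicle-treated counterpart carries the same burden. To create a false benefit, the supplement would have to relieve an editing defect substantially while doing little for normal cells. With an untouched insulin allele and a verified, cassette-free clone, a modest shared shift in baseline is much likelier.

On assay day, the cell is lifted from its medium, washed, rested in low glucose and then challenged. Cooling or handling can briefly release insulin, and residual supplement could stimulate it directly. A usual preincubation of roughly one to two hours in warm, supplement-free buffer lets those transient effects subside, whereas maturation acquired over days persists. When glucose rises, the cell makes ATP, depolarises, admits calcium and secretes within minutes, so it is measured in the state of interest. Brighter GCaMP6 could make responses easier to detect, but would not explain more insulin in the ELISA.

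The result would therefore show that the supplement improves glucose-responsive function in these clusters, with two different readouts agreeing. Provided low-glucose secretion has not risen proportionally, that supports functional maturation. Because DNA counts every cell, the gain could reflect more beta cells, better beta cells or both. Expressing responders as a fraction of insulin-reporter-positive cells, alongside the MAFA-mCherry fraction, would help separate these. The plan is sound as it stands, and an unedited or second line would later show how widely the benefit applies.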